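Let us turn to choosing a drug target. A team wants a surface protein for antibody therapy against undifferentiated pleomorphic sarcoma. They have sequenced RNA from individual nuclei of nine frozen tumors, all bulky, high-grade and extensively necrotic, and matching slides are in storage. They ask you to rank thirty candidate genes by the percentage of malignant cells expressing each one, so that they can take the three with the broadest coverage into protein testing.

Every percentage in that ranking has the same denominator, the malignant nuclei that survived your quality control. In tumors with this much cell death, many can have high mitochondrial fractions and still contain informative RNA. Cut at the usual 5%, and your winning target may describe only a minority of the cancer.

Here is how you protect that denominator. Once you have cleaned up ambient RNA, doublets and near-empty profiles, remove only nuclei whose mitochondrial UMIs exceed about half their total. Apply SCTransform, regress out the mitochondrial fraction and cluster. Should a mitochondria-heavy cluster appear, break it into subclusters, using markers and inferred copy number to tell sarcoma cells from their normal neighbors.

Then make those nuclei earn their place. A RIN of at least 7 and adequate counts argue against degradation. Cleaved caspase-3 on the stored slides is more persuasive, because it shows death in tissue you never homogenized. Keep what is supported, and drop low-complexity groups you cannot identify.

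Evidence for that exact ceiling is slim, so rank the candidates with and without the recovered nuclei and see whether the top three change.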